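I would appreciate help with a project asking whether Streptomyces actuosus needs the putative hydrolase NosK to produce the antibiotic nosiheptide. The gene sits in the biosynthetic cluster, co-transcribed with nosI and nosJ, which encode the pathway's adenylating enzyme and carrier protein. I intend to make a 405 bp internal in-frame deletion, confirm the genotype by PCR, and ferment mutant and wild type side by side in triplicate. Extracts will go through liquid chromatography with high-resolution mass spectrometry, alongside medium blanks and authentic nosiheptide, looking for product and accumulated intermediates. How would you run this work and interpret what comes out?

Because nosK shares a transcript with nosI and nosJ, loss of production could in principle reflect damage to their expression. However, removing 405 bp deletes exactly 135 codons without introducing a frameshift or a polar marker. Provided the deletion spares neighbouring coding sequences and ribosome-binding sites, the severe reduction needed to mimic a pathway block is unlikely. An unrelated mutation is also unlikely to give a specific block with related metabolites accumulating. Sequencing the junction and restoring nosK from an integrating vector would provide good confirmation.

A second consideration is that some intermediates may escape detection. Material attached to NosJ or to the precursor's leader peptide will largely be missed in an organic extract. This limits what an absence of intermediates means, but does not affect the test of whether nosiheptide is made.

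The design is therefore sound. A double-crossover mutant should be fermented alongside wild type with matched inocula, and growth should be recorded. Both mycelium and broth should be extracted, since poorly soluble nosiheptide stays largely with the cells. The product is identified by its protonated ion near m/z 1222.16, with retention time and fragmentation matching the standard. A dilution series sets the detection limit, and blanks before mutant samples exclude carryover. The search for intermediates should cover 3-methylindole-2-carboxylic acid and thiopeptides with a missing or incomplete indole side ring.

The likeliest result is loss or severe reduction of nosiheptide despite normal growth, showing that NosK is needed for normal biosynthesis. Accumulating indole acid or analogues lacking that group would point to a role in transferring it from NosJ to the peptide, although assigning the reaction requires purified enzyme. Residual product would mean that NosK is important but can be bypassed, while an unchanged titre would mean it is dispensable under these conditions.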